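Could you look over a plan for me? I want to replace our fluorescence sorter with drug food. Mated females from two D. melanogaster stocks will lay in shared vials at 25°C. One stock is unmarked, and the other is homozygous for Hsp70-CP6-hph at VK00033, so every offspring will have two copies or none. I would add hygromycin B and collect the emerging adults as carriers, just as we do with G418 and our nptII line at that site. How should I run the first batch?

Add heat shocks, or you can lose the carriers too. At VK00033, basal Hsp70 expression supports G418 selection, but hph needs heat during development, probably to make enough enzyme. Starting 24 hours after setup, submerge the vials three-quarters in 37°C water for 30 minutes, then return them to 25°C. Repeat every two days for a week, remove the mothers, and rear for two more weeks. First titrate each stock separately in heated vials, covering at least 35 to 65 µg/mL. Use the lowest dose that kills all unmarked flies while sparing carriers.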